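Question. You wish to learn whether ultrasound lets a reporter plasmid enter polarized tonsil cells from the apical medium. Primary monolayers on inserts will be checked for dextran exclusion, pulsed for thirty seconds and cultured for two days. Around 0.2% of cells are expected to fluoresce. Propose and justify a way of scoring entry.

Model answer. The claim places a rare signal inside a particular structure. Unless adjacent material is distinguished, it contributes too, just as cellular RNA that purifies alongside virus shells passes for their contents. Here, unpolarized cells may sit on the monolayer without affecting its seal. If they take up plasmid, total or top-layer counts will exaggerate entry into polarized cells.

I would stain nuclei, junctions and outlines, and collect full-height confocal stacks at intervals of 1 µm or less. Using XZ and YZ views, I would count positives sharing the junctional belt separately from those above it. Since cells may be expelled after entry, I would call overlying positives artifacts only after comparing unexposed inserts, imaging earlier time points and examining apical washes.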